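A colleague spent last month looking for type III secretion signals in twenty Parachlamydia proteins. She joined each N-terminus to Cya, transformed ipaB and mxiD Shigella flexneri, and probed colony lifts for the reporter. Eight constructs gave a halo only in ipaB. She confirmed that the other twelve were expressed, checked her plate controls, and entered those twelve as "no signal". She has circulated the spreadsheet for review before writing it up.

The eight positives stand, but the twelve negative entries are premature. Good expression and working plate controls do not guarantee that secretion produces a halo. If her list is rich in true substrates, many of the twelve could be positive, although only retesting will tell her how many.

She should grow all twelve in liquid in both strains, harvest during exponential growth, and blot pellets and supernatants for Cya, with the supernatants concentrated about 25-fold relative to the pellets. For each construct, cAMP receptor protein must remain with the cells, and IpaD must appear in the ipaB medium.

She should then resist counting every visible band, since a very abundant fusion can leave a trace without carrying a signal. The useful quantity is (S/c)/(S/c + P), with S and P the unsaturated supernatant and pellet intensities and c the ratio of culture volumes those lanes represent, supernatant over pellet. No threshold is validated, so known secreted and nonsecreted fusions belong alongside.

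A clear share exclusive to ipaB earns "signal". Absence, or a trace despite very high expression, earns "no signal". Release from mxiD, failed expression or a failed control leaves the entry unresolved.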